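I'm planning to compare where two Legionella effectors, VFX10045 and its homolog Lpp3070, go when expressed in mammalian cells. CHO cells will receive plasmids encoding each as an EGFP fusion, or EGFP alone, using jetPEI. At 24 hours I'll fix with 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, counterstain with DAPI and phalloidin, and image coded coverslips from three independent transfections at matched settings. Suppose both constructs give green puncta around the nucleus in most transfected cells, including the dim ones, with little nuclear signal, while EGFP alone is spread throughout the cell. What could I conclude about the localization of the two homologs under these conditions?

The microscope detects EGFP, so one concern is that cleavage could separate the fluorescence from the intact effectors. Free EGFP, however, is small enough to enter the nucleus and would spread through the cell as the control does. Substantial release would therefore give diffuse cytoplasmic and nuclear fluorescence, which is the opposite of the supposed result. To mislead, most of the signal would have to come from fragments that remain in puncta while the intact proteins go elsewhere. A fragment retaining a targeting region is possible, as is fluorescent material in degradative compartments, but nothing here favours either for both homologs. An anti-GFP blot would confirm full-length expression, although the descriptive comparison does not depend on it.

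A second concern is that overexpressed proteins can aggregate and collect near the nucleus. Such an artefact should be strongest in bright cells and diminish at low expression. Puncta in most cells, including dim ones, make simple overload an unlikely main explanation, though they cannot exclude an intrinsic tendency to self-associate. The diffuse EGFP control also argues against puncta produced generally by the tag, jetPEI or fixation and permeabilization.

The weak nuclear signal carries less information than the puncta, because a large fusion may enter the nucleus poorly through size alone. Size does not, however, explain concentration into discrete perinuclear structures.

The supported conclusion is that EGFP-tagged VFX10045 and Lpp3070 have a similar, predominantly punctate perinuclear distribution in CHO cells at 24 hours, conferred by the effector sequences and requiring no other Legionella proteins. This is consistent with conserved localization. Identifying the structures, or showing that both proteins occupy the same compartment, would require organelle markers or co-expression with distinct tags, and their location during infection remains a separate question.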